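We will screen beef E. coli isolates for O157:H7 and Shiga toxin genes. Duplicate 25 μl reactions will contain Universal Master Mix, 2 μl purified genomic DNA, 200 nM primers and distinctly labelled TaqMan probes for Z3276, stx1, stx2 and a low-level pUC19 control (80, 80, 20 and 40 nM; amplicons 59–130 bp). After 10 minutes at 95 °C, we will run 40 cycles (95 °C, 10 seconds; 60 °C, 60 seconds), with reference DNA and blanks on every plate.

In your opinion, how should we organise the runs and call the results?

My first thought is whether four assays in one tube will compete enough to hide a target. That needs one template to greatly outnumber another, but a pure isolate carries Z3276 and any stx genes at similar, high copy numbers. These short amplicons should cross threshold well before reagents run low. Only the scarce pUC19 is likely to be suppressed, which is harmless in a strong positive. I also wonder about divergent subtypes such as stx2f. That one is uncommon in beef, so a sequence check of primer coverage is enough.

I would run the multiplex as planned, with duplicates, reference DNA covering all three targets, extraction blanks and no-template wells on each plate. I would accept plates where the reference amplifies and blanks show only pUC19. A target is positive when both wells give proper curves, at roughly Ct 15–28 for nanogram inputs. Discordant wells, Cts above about 35, or one target lagging far behind another warrant restreaking and retesting. An all-negative isolate needs a normal pUC19 Ct; otherwise I would dilute and repeat. I would call Z3276 plus either stx gene Shiga toxin gene-positive O157:H7, Z3276 alone stx-negative O157:H7, and stx alone STEC other than O157:H7.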